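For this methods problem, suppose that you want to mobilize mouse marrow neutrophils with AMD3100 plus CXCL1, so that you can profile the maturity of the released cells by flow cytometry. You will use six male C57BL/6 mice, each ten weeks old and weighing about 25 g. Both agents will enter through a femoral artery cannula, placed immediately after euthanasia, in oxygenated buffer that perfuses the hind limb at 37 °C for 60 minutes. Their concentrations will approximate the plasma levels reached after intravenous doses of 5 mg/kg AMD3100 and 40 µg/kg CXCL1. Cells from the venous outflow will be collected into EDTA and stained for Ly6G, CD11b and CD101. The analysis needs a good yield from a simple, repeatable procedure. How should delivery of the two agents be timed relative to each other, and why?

The tempting schedule is AMD3100 first and CXCL1 later, because in an intact mouse the response to AMD3100 builds over roughly an hour, whereas CXCR2 agonists act within minutes. But that stagger aligns two peaks in a single blood sample, and it often allows for subcutaneous absorption and rapid chemokine clearance. Your agents arrive directly by artery at constant concentrations, and you collect cells as they leave. What matters is cumulative release over 60 minutes.

Could a head start still be needed to loosen retention? AMD3100 is a small, direct CXCR4 antagonist, and marrow sinusoids are permeable, so blockade should begin within minutes. Delaying CXCL1 would sacrifice combined exposure in a preparation with a limited life. Giving CXCL1 first has no clear advantage either, since it would pull against intact CXCR4 retention.

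Continuous CXCL1 could desensitize CXCR2 or gradually flatten its own gradient, which is the best argument for a late pulse. However, fresh perfusate keeps the source on the vascular side, the right direction for exit. Release may taper, but cells already collected remain in your yield, and CXCR4 blockade should overlap most of the responsive period.

Timing could also affect maturity. CXCL1 favors mature, CXCR2-rich cells, so the outflow will probably be richer in CD101-positive neutrophils than the marrow is. Staggering would not remove that selection, and your aim is to describe the released cells anyway. It would, however, add a switch that must be reproduced in six preparations.

I would deliver both agents together from one reservoir, starting at the same moment and continuing for the full 60 minutes, so that retention is relieved while the exit signal is present. I expect a good yield of mostly mature Ly6G-positive, CD11b-positive cells. I am fairly confident that this is the best simple, repeatable schedule, though less sure that it gives the absolute maximum yield.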